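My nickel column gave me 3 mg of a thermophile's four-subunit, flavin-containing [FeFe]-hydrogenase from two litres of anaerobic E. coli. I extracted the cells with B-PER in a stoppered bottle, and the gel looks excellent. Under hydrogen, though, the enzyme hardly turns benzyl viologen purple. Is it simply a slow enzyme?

Good gels with poor rates can arise during detergent lysis, because inactivated complex still binds nickel. Repeat the preparation by pulsed sonication below 10 °C, with 1 mM DTT and 2 mM FMN in the buffer. Saturate solutions with nitrogen and flush samples with argon, which can provide enough oxygen protection. Then compare activity per milligram with your present batch. It may rise tens of times, although that expectation rests on one enzyme. If your resin tolerates dithionite, also test with and without a fresh addition, since some hydrogenases reportedly keep better with it.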